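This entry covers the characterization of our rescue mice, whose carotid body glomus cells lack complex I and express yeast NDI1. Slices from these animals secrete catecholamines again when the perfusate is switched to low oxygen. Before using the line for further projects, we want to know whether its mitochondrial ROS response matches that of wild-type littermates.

1. Target roGFP to the matrix, because NDI1 faces it. The intermembrane space can respond normally even when the ROS source has changed.
2. Image wild-type and knockout slices, each with and without NDI1, because NDI1 alters the response even when complex I is present.
3. Subtract baseline F400/F484 from its hypoxic value, using background-corrected signals, and confirm recovery to exclude drift.
4. Compare signs, because matrix ROS normally falls. A rise confined to NDI1 slices indicates altered compartmentalization. Expect this reversal, but verify it, as the evidence is limited.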